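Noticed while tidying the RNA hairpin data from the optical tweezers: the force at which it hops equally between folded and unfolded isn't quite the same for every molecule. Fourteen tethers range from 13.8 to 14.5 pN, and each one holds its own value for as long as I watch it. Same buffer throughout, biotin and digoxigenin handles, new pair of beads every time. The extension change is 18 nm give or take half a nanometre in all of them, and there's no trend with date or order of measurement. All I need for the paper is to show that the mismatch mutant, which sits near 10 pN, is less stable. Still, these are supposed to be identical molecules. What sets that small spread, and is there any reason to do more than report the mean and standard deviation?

Nothing is wrong, and the mean and standard deviation are enough. Your range is only about ±2.5%, which is normal for optical tweezers.

The likeliest source is force calibration varying between beads. Their diameters differ by a few percent, which changes trap stiffness or the drag assumed in calibration. Each tether therefore keeps its own fixed error, just as you see, while the constant 18 nm extension change supports the same fold throughout. Small differences in attachment geometry or force zero can add to it.

Report the number of molecules for each construct, treating each tether as one replicate, and show the individual points. A 4 pN drop dwarfs this spread, so with the mutant measured in the same buffer and a comparable extension change, your conclusion is safe.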